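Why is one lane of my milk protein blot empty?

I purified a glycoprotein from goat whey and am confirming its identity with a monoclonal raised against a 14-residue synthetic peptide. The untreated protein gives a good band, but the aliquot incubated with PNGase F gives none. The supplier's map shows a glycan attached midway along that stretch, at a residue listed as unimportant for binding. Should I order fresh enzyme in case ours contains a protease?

Hold off on the order, because your protein may be sitting on the membrane unrecognized. When PNGase F releases a glycan, the asparagine that carried it becomes aspartate. Your digest therefore differs from the sugar-free peptide used for immunization by a negative charge in the middle of the epitope. That could prevent binding even at a position considered unimportant.

Run the same digest on a Coomassie gel beside enzyme alone, and probe a second blot with a polyclonal serum against the whole protein.

- If the stain and the polyclonal both show a shifted band, your monoclonal has lost recognition, and fresh enzyme will not help.
- If the band stains but both blots are empty, check transfer.
- If the stained band has gone too, investigate degradation or handling losses.

An EndoH digest may remain detectable because it keeps the asparagine, though it will leave complex glycans attached.

The charge mechanism is plausible but not established. You can test it by comparing binding to the original peptide and a version with aspartate at that position.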